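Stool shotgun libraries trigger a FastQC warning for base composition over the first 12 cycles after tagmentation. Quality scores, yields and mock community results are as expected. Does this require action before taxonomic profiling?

No, you can go ahead with profiling. Uneven base composition over the first dozen or so cycles is the normal signature of tagmentation. The Tn5 transposase has a mild sequence preference at its insertion sites, and because every read begins at one of those sites, the preference shows up at the start. FastQC expects roughly even composition at every position, so it routinely flags these libraries.

There's no need to crop those bases. They are real sequence from the organisms in your sample, and they classify like the rest of the read. Removing them would tidy the plot, but it would shorten your reads without changing which fragments entered the library. Your mock community is the more useful test of whether preparation distorted the profile, and it came out as expected.

Just carry on with your usual preprocessing. Trim Nextera adapters and poor-quality tails with a tool such as fastp, drop reads shorter than about 50 bases, and remove host reads before running MetaPhlAn or Kraken2 with Bracken. If you sequenced on a two-color instrument such as a NextSeq or NovaSeq, include poly-G trimming. The composition warning will still be there afterward, which is fine.

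For a quick record, combine the reports in MultiQC, where you should see much the same early wiggle in every library, followed by fairly flat lines. The levels of those lines can differ between stools because the communities differ in GC content.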